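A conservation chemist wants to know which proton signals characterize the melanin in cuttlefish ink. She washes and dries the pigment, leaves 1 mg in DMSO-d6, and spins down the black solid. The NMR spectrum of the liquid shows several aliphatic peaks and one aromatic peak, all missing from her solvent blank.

Re-extract that pellet two or three times and measure diffusion before assigning anything. Signal follows dissolved mass, so with soluble impurity c and dissolved pigment p, the impurity's share is c/(c + p). If roughly 5% of the pigment dissolves, as with neuromelanin, a 1% impurity becomes one-sixth of the extract while the blank stays clean. Check ink's own solubility.

Fresh solvent depletes c, so exclude peaks that vanish. Smaller molecules move faster, so distrust fast-diffusing peaks. Because p is tiny, follow each slow 48-hour stir with an identical, long, water-suppressed acquisition.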